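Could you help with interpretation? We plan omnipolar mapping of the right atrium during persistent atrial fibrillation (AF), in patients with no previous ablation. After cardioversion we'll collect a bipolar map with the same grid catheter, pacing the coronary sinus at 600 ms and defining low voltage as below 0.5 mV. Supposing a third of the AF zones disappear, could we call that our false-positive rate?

Your second measurement asks much less of the tissue than your first. Whenever a test drops the stress that brings an effect out, the effect can seem not to exist. One antifungal looks inactive against Cryptococcus in air yet inhibits it at tissue carbon dioxide levels, possibly because the gas alters the fungal membrane.

What you drop is rate. Muscle that falters during AF may produce normal signals at 600 ms, inflating your false-positive estimate. In the left atrium, roughly nine in ten missing zones come back at 250 ms. For the right atrium this is a suspicion that needs testing.

So no, disappearance during slow pacing wouldn't prove those zones false. Follow that map with one at 250 ms from the same site, accepting only 1:1 capture and pausing if blood pressure falls. Report zones that persist at 600 ms as fixed, those that return only at 250 ms as functional, and the remainder as unconfirmed.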